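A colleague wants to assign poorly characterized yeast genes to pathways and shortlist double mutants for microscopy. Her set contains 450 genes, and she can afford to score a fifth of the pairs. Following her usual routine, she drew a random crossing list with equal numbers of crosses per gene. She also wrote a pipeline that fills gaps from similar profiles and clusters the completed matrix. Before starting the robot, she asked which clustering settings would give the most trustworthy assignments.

She should revisit the crossing list first, because her clusters depend on the imputed scores. At 20% coverage, two genes share only about 450 × 0.2², or 18, partners, however evenly crosses are allocated. That probably makes neighbor matching unreliable. With half or more missing, a random panel crossed against every gene can impute better. She can afford 45 members, with about 1,000 random pairs outside the panel kept solely for validation. Because the benefit is inconsistent between labs, she should first compare both designs by repeatedly masking a similar dense map.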